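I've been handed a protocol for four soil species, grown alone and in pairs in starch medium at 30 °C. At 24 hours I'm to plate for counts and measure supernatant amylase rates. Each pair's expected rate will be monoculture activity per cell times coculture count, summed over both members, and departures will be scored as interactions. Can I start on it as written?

That multiplication bothers me, because it assumes a per-head figure survives a change in head count. Wherever a total approaches a ceiling, adding or removing producers hardly moves it.

Accumulated amylase can saturate with density in just this way. A species that halves but stays on its plateau would deliver about twice my prediction, and I'd record stimulation. One that grows better would seem suppressed. Scaling would have invented both interactions.

So I need a calibration first. I'll grow all four separately to final densities spanning their solo and paired counts, holding starch and harvest time fixed. I'll fit rate against density n as V = un/(K + n), with plateau u and half-saturation density K, and compare a proportional fit. Each pair's expectation will be the two curves summed at the coculture counts, with the plain monoculture sum beside it as a benchmark.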